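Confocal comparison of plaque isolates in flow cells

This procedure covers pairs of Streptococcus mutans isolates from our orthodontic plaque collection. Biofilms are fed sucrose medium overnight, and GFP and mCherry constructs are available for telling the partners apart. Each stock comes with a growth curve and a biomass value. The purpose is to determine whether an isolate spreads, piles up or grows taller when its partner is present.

1. Make green and red derivatives of both partners. An mCherry construct can induce aggregation in one background and do nothing visible in the next. The evidence is preliminary, so every combination needs its own check.

2. Run the four derivatives and both parents in separate channels, at least three times independently. This is the decisive control, because normal growth and biomass can conceal altered architecture.

3. Image five or more positions per channel with fluorescent dextran and a shared, spectrally separate counterstain. These reveal glucan and make unlabeled parents comparable.

4. Retire derivatives whose form, coverage, aggregate size or thickness consistently deviates from the parent beyond replicate spread. Apply this to GFP too, since neither color is guaranteed neutral.

5. Pair only approved derivatives, because averaging does not remove an artifact. Run both color assignments if all qualify, and switch vector or reporter if no pair does.

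6. Seed single cultures and 1:1 mixtures with equal total inocula. Assess height, volume per area and overlap, including side views. Keep each isolate's label constant so that changes reflect its partner.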